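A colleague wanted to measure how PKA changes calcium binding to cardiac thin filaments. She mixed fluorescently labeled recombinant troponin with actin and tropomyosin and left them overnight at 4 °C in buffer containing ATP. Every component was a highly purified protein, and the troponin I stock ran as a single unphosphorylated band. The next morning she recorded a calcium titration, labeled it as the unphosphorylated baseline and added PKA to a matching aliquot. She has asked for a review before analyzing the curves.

**Review**

Her baseline is sound. A cold night with ATP becomes a concern when troponin is exchanged into freshly skinned muscle, where retained kinases probably phosphorylate it. That situation calls for lambda phosphatase just before measurement. Her filaments, however, were assembled entirely from purified proteins, so there was no tissue to supply kinases or phosphorylated native troponin I. A phosphatase step would gain her nothing. She should fit both titrations as planned, subtract the baseline pCa50 from the value after PKA, and report the difference as the kinase's effect.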